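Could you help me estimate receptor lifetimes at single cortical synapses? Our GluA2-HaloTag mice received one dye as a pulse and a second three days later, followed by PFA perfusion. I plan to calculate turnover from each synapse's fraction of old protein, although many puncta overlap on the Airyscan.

Those fractions require separated synapses that retain their dye. Expand twofold without SDS or protease, since either can remove labeled receptor.

Give sections an hour in 0.033 mg/ml acryloyl-X, then 30 minutes in ice-cold PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED. Polymerize (37°C, 1 hour) and go straight into three 1-hour pure water washes, which should not overexpand this preparation.

Success differs among labs, so test one section for cracking, swelling and retention. Calibrate both dyes against standards before computing fractions.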